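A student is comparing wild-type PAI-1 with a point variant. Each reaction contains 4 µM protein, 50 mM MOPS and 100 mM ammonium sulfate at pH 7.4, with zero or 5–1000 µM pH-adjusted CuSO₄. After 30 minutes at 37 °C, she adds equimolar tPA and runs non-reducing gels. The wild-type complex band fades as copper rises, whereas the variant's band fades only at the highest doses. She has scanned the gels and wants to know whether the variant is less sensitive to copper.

Both proteins met the copper in 100 mM ammonium sulfate, a concentration at which wild-type PAI-1 responds readily.

**Question 1. Could the buffer be hiding the variant's response?**

There is no reason to suspect so. Masking arises when PAI-1 is challenged in its stabilising buffer, with 250 mM ammonium sulfate. Halving activity then takes more than 1000 µM copper, against roughly 150 µM at 100 mM salt. Her reactions already have the lower concentration, and the wild type responds in that same mixture. She can keep the buffer and analyse the gels in the ordinary way.

**Question 2. How should she turn the scans into a comparison?**

First, she subtracts local background from each PAI-1–tPA complex band. Second, she divides each value by the copper-free value for the same protein, incubated for the same 30 minutes. This matters because wild-type PAI-1 loses about a quarter of its activity in that time without any copper. Third, she plots the fractions against log copper concentration. Finally, she interpolates where each curve crosses 0.5. If the variant never falls that far, she reports its midpoint as greater than 1000 µM. The expected wild-type value rests on little replication, so her own wild-type curve is the proper reference.

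**Question 3. What does a higher midpoint establish?**

It shows that the variant needs more copper to lose half of its activity, relative to its control, under these conditions. The midpoint is kinetic and does not measure affinity. The fraction remaining is approximately exp[−(k − k₀)t], where t is the incubation time and k and k₀ are the inactivation rate constants with and without copper. A mutation can also alter baseline stability. She should therefore sample both proteins over time, with and without copper, fit the decays and compare half-lives, each calculated as ln 2 divided by the rate constant.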